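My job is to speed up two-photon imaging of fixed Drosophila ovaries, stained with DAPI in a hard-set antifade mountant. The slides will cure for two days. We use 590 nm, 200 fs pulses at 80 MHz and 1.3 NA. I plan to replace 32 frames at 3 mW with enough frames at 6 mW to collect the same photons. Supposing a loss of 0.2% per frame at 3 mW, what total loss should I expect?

Specimen creep during averaging would be most people's concern, but the mountant will have set hard.

What bothers me is that my calculation needs a constant I haven't measured on this material. Taking it from a relative quietly assumes that the two behave alike. Fluorescent redox sensors are a warning: attaching an enzyme can shift the sensor's calibration point, possibly through strain, so the unattached sensor's value makes cells look too oxidizing.

My ready-made constant would be a bleaching exponent of 3, from other dyes. It predicts eightfold faster fading, or about 15% lost over ten frames, against 6% now. I'd reject the change on an inflated estimate.

For DAPI prepared and excited like this, the bleaching exponent is above 1 and at most 2, and nobody knows why. Even tripling power should speed fading only 3–9 times, and my doubling should give 2–4. With a signal exponent near 1.7, I need about ten frames, so I expect to lose 4–8%, much as before.

Those exponents rest on little data, so I'll budget for 8%. First I'll record signal and initial fading on fresh fields at 3, 4.5 and 6 mW, and compare the loss per detected photon.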